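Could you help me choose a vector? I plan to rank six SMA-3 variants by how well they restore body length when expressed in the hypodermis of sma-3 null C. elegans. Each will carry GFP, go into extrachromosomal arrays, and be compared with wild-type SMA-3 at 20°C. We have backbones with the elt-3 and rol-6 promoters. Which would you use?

Your ranking depends on a borrowed promoter supplying enough protein when it is needed. Two promoters active in the same cells can differ in that respect. Here, rol-6 is a cuticle collagen gene whose transcription cycles with the molts, which may leave a Smad scarce during growth, though that explanation is untested. Its promoter can rescue a collagen mutant yet add no length with SMA-3. If even your wild-type control fails, good and bad variants will look alike.

I would start with elt-3, in preference to either rol-6 or dpy-7, and expect partial rescue. Labs have had mixed results, so first test wild-type SMA-3 in several lines against non-transgenic siblings, with the native promoter as a benchmark. If rescue is weak, compare pharyngeal SMA-3 with and without your construct before abandoning the hypodermis.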